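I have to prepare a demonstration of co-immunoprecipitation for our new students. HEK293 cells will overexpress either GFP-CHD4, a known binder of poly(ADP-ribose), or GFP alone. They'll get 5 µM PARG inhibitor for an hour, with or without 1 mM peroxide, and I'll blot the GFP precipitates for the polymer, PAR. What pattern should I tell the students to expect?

An overproduced bait with a ligand made on demand by the same cells is an arrangement that can defeat itself. If the bait damps the inducing response, there is little to bring down. The related remodeler CHD6 behaves that way, suppressing PAR so strongly that PARG inhibition can't compensate.

That failure depends on the bait actually cutting production, though, and mine is CHD4. Peroxide still induces PAR in cells overexpressing it, so polymer will be there to bind.

I'll tell them to expect a PAR smear with GFP-CHD4 after peroxide, less without peroxide, and only background with GFP alone. I'll run the ordinary procedure, lysing cold with protease, PARP and PARG inhibitors, precipitating through the tag, and loading inputs beside eluates.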